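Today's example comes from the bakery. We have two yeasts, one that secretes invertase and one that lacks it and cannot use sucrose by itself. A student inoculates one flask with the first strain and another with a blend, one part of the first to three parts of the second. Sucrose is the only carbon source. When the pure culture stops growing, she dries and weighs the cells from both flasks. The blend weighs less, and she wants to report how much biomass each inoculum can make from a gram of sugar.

She cannot say yet, because the pure culture chose her harvest time. The blend may still have been growing.

Both yeasts eat the sugar that invertase releases, but only one pays for the enzyme. Non-producers can therefore drain the food needed to make more producers. In Bacillus living on protein, 80% non-producers can prevent measurable growth of either strain, even across a membrane. Findings differ among labs and organisms, though. Some mixtures catch up with pure producers or beat them, so she must test her yeasts.

She should first calculate the starting non-producer fraction, which is non-producer cells divided by all cells sharing the liquid. Hers is 0.75. In a divided vessel at equal densities, compartment volumes would set that number.

Next, she should inoculate fractions from zero to one at several sucrose concentrations, keeping the flasks and total inoculum constant. A parallel set on glucose checks that both strains grow without needing invertase. Above all, she must follow every flask to its own plateau. Only then does a lighter pellet mean a lower yield.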